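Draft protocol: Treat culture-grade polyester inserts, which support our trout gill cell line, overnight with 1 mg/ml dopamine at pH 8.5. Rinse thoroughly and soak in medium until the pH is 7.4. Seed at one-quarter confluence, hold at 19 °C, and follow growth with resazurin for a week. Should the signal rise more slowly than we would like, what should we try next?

Comments: Alkaline carryover is unlikely to matter, as the pH is restored before seeding.

I would question the use of an adhesion layer on a membrane that cells already colonise. When such cultures lag, the instinct is to add more adhesive, but a surface can hold cells tightly and still restrain their division. Here a heavier coat might deepen the very shortfall it was meant to fix.

In mammalian cultures, touching polydopamine can give a higher signal at first and a lower one over 24–72 hours, through fewer cells of normal activity. Why is unknown, and not all laboratories find it. Cool-grown fish cells need their own test, and any crossover may come later.

1. Compare uncoated inserts, the present coating and a briefer, more dilute one, each with cell-free blanks.
2. Read within 12 hours and then daily, dividing by the uncoated value.
3. Measure DNA to see whether signal per cell is unchanged, and use EdU to assess division.
4. If coated cells divide more slowly, drop or lighten the coating, or test collagen grafted onto it as a separate group.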